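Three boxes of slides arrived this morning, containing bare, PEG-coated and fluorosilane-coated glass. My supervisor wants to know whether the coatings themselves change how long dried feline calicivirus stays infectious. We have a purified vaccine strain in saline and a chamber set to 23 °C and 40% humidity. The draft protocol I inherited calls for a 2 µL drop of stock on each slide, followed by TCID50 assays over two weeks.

I should load every slide with the same infectious units per wetted area. The draft would leave a tight bead on fluorosilane and a broad patch on bare glass. Since concentrated deposits outlast sparse ones, I could end up calling the coating protective when it only changed the footprint.

My first choice is one dose and volume across identical marked circles, but I expect retraction on fluorosilane. In that case I'll photograph saline drops against a ruler and calculate each concentration as target density × footprint / 2 µL. For 10⁴ TCID50/mm², a 2.5 mm² spot needs 25,000 units and a 10 mm² spot needs 100,000. Those doses go in the report alongside drying times, because I won't have separated out drying speed.

I'll add tenfold sparser deposits on all three surfaces, plus a bare glass check with twice the dose on twice the area. After sampling to below detection, I'll graph log survival time against log density. Overlapping curves would suggest that density is the explanation, while gaps would suggest that the coatings do something more.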